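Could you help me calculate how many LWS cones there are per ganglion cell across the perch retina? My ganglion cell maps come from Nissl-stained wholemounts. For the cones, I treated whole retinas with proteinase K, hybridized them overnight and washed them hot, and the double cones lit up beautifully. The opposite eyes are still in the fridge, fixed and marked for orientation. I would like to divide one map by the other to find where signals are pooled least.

Your cone counts come from tissue that went through digestion and hot washes, while your ganglion cell counts do not. Hybridization processing can apparently detach photoreceptors, lowering only your numerator. A damaged patch would look just like the region of low pooling you hope to find.

Rebuild the cone map from the eyes in the fridge, leaving them unhybridized.

First, view your existing slides in fluorescence and brightfield to determine whether one or both members of each intact pair express LWS. Confirm that this holds throughout the retina and that single cones are negative.

Next, flatten the spare retinas with the photoreceptors uppermost and count pairs at around 200 systematic random sites, aiming for a coefficient of error under 0.1. LWS density is pairs per mm² if one member is consistently positive, and twice that if both are. Smooth this map, then divide by ganglion cell density at matching positions.

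Should LWS occupy only some of the identical-looking pairs, map the label itself in several fish and present your ratios as probably too low.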